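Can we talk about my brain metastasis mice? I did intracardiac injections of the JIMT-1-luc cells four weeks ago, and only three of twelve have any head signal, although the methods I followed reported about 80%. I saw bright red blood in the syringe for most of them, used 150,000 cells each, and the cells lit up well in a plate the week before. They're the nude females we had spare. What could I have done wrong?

Possibly nothing. First check whether that 80% came from the brain-seeking JIMT-1-BR subline, because parental cells colonise the brain less efficiently. If so, get that line.

Next is a partly missed injection, since the needle can slip after a good flashback. Strong chest signal now would support that. Next time, use ultrasound if available, inject 100 µl slowly, and image within an hour. Successful injections light up the whole body, including the head.

Cells also deteriorate while waiting, so filter them, keep them on ice and inject within an hour. Nudes are suitable, though use young ones if your spares were old.

For this cohort, reimage with the body shielded, follow for two more weeks if they're well, and image the brains ex vivo. If your nude strain differs from the protocol's, deposits might be smaller and stay dark. That's uncertain for this model, so check sections of the dark brains before calling them negative.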